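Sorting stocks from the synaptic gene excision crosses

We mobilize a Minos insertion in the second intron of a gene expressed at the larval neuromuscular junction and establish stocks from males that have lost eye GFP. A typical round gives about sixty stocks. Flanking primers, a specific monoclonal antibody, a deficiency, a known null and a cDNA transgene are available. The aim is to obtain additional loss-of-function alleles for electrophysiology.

1. Stain wild-type and null junctions. The signal must disappear in the null for the screen to be meaningful.
2. **Stain homozygotes from every stock, including those with normal-sized PCR products.** Complete excision and intact exons do not guarantee protein, because flanking PCR misses small or distant lesions. This is documented for one allele, and its frequency is unknown.
3. Measure S, the mean junction intensity minus background, in unsaturated images. Calculate (S_line − S_null)/(S_control − S_null) with controls from the same batch, since staining varies between batches.
4. Keep stocks reproducibly below the control range. Discard only those with normal staining and no other sign of a lesion.
5. Cross candidates to the deficiency and the null, compare with heterozygous controls, and test cDNA rescue. Failure to complement, together with rescue, implicates this gene.
6. Sequence the whole locus, including introns, against the parental chromosome and a precise excision, so that strain polymorphisms do not mislead you. Keep confirmed alleles even if their sequence looks harmless.
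7. Require normal protein and phenotype in any excision control, because its band cannot establish either.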